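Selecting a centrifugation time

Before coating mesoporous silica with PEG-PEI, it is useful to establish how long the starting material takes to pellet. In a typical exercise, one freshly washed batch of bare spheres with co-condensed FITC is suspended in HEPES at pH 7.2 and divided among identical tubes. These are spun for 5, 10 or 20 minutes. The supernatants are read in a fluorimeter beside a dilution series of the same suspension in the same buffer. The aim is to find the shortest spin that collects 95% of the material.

A hasty calculation that omitted the buffer blank would count background light as unpelleted silica and could recommend a needlessly long spin. Ordinary blank subtraction and one calibration line are enough to avoid this.

More work is needed when bare particles are compared with particles already carrying PEG-PEI. The polymer can greatly weaken fluorescein emission, and such comparisons call for alkaline dissolution and standards for each formulation. In this exercise, no polymer has yet been added. Every tube and standard holds the same bare material at the same pH, so a weaker signal can be read as a lower concentration.

Keep the gain fixed, mix the standards just before reading, and confirm that the supernatants fall within the linear range. Calculate the concentration remaining as C = (signal − blank)/slope. The percentage collected is 100 × (1 − C/C₀), where C₀ is the concentration before spinning.

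Withdraw each supernatant without disturbing the pellet, and choose the shortest time at which replicate tubes consistently leave no more than 5% of the starting concentration.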